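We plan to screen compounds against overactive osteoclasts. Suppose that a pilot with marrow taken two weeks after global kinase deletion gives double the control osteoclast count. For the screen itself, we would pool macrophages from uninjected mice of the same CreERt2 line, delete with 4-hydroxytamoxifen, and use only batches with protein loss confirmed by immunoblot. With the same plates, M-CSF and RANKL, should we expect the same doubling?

Most people would worry about incomplete deletion, but your immunoblots cover that. I notice instead that pilot and screen draw on cells with different pasts, and a physiological state can outlast whatever produced it. Yeast held longer in slow continuous culture can fare worse under the same later sugar restriction, for unknown reasons.

Your pilot cells have their own holding period, a fortnight in a mutant animal, which may prime or enrich precursors. The screening cells skip it. The pilot could therefore overstate your assay window, and you might spend the library on cells that behave normally.

Don't count on the doubling. With salt-inducible kinases, global deletion raises osteoclast formation while deletion in culture has no detectable effect. How often this happens is unknown, but your pilot would not show that the excess is intrinsic. First run one batch with vehicle or 300 nM 4-hydroxytamoxifen for 72 hours, alongside Cre-negative cells, and include submaximal RANKL so that saturation cannot conceal an increase. Subtract the drug's effect in Cre-negative cells, and proceed only if the remaining increase is large enough to screen against.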